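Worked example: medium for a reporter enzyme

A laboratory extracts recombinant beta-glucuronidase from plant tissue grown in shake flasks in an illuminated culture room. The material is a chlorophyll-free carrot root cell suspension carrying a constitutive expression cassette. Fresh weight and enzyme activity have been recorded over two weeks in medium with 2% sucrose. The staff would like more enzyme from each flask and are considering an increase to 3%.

The usual approach is to supply sugar for more biomass, and its flaw is that product need not follow. In light-grown Physcomitrella using the actin5 promoter, 1% glucose or sucrose can cost most of the protein within three weeks, so sugar is best omitted. These carrot cells, however, lack chlorophyll and depend on supplied carbon however bright the room is. Ordinary sucrose optimisation is therefore appropriate. Grow triplicate flasks at 2% and 3%, multiply activity per gram by fresh weight at harvest, and adopt the concentration giving the higher total.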